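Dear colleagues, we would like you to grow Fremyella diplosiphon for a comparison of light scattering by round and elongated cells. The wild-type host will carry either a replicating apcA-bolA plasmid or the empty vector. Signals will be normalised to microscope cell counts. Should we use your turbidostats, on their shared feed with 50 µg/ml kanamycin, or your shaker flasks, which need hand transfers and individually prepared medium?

Shape does distort optical density as a measure of cell number, but your direct counts avoid that difficulty. The choice turns on whether one level of selection can serve both an empty plasmid and one that overproduces a potent regulator. As selection rises, cells with extra copies probably gain ground, until the accompanying protein reaches a level that kills them.

On our shared feed, the control would grow while the BolA strain lysed. You would be recording scattering from debris, and could mistake it for a property of round cells.

We recommend the flasks, where we can lower the dose. Although the control tolerates 50 µg/ml, your overexpressor lasts only at about 3.5 or below, and 3.5 is enough to give spherical cells. We will grow both strains at 3.5 and 2 µg/ml, with plasmid-free cells to show whether those doses select. A healthy first passage will not count as success, since it can occur at roughly four times the lasting dose. Instead, we will centrifuge a sample at each of several subcultures and treat blue or pink liquid as evidence of lysis. Your samples will come from a dose that stays free of lysis, with the plasmid verified and raised BolA confirmed by immunoblot.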